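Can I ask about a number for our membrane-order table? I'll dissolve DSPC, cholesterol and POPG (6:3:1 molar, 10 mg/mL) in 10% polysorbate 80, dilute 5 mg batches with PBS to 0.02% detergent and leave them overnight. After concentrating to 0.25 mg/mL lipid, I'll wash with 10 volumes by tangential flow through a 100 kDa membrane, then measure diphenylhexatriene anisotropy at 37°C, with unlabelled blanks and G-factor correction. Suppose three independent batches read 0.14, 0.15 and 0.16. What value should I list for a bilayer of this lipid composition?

Detergent dilution gives clean bilayers only if the detergent leaves the lipid and can then be removed. Polysorbate 80 is difficult here, because its critical micelle concentration is only roughly 0.0015%. Your 0.02% is still more than ten times that, and its micelles are large enough to be substantially retained by a 100 kDa membrane, as is any detergent sitting in the bilayers.

Would enough remain to matter? Each batch starts with 50 mg of detergent for 5 mg of lipid. You dilute to 250 mL, concentrate to 20 mL and wash with 200 mL, so about 430 mL passes through. At roughly 0.015 mg/mL of free monomer, that removes only 6 or 7 mg. Even allowing for considerable micelle leakage, you could easily have as much detergent as lipid left.

Diphenylhexatriene will report from those micelles and from detergent-loosened membranes, and both lower anisotropy. For mostly DSPC with 30% cholesterol at 37°C, I'd expect a highly ordered bilayer reading roughly 0.3. Your blanks and G-factor correct the optics, and agreement between batches only shows that the preparation is reproducible.

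So I wouldn't list 0.15 for this composition, since it most likely describes a lipid and polysorbate mixture. Make the same lipids into vesicles without detergent, by film hydration and extrusion at about 65°C, and put their measured anisotropy at 37°C in the table.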